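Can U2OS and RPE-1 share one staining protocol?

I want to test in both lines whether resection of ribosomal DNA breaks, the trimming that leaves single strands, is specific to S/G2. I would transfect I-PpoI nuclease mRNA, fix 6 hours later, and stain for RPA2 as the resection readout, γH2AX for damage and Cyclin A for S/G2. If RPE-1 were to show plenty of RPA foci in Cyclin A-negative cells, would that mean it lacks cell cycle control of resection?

No, that would not follow. After I-PpoI mRNA transfection, both lines largely restrict resection to S/G2 for the first 2 hours. G1 cells begin showing it by roughly 4 hours, and more so in RPE-1. Looking only at 6 hours, you could mistake that later signal for an absence of control.

For each line, fix sister coverslips at 2 and 6 hours. Select cells with γH2AX in or around the nucleoli, count RPA foci there, and compare the counts per cell by Cyclin A status. A catalytically inactive nuclease gives you the baseline for each group. Missing damage in either group, or no RPA in both, calls for better delivery or a slightly later sample. Equally positive groups at 2 hours call for a try at 1 hour.

Knocking down the resection factor CtIP strongly reduces I-PpoI-induced RPA foci. Run that control at both times, because the late G1 foci are not guaranteed to respond alike.

Use 2 hours for the shared stage comparison, and list each line's late G1 signal as a separate result.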